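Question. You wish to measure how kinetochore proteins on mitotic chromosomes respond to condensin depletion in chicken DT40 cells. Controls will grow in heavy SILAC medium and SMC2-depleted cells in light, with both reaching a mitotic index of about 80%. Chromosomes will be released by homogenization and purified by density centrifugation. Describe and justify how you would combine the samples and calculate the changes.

Model answer. Contamination by interphase nuclei is a familiar concern, but the high mitotic index limits it. More significant is that the perturbation alters the structure of the object being purified. When recovery depends on a property that differs between samples, their final proportions reflect survival as well as starting amounts. Lipid vesicles fused within droplets in oil illustrate this: some lipids are lost more than others, possibly to the oil, despite identical handling.

Here the disadvantaged component is the condensin-depleted chromosome, which is probably fragile. Mixing equal cell numbers leaves it under-represented by about half, so an unchanged kinetochore protein would appear reduced. Rescaling to histone H4 may not repair the data, possibly because co-purifying proteins do not track chromosome yield and become falsely enriched.

The samples should therefore be matched after purification. I would grow extra mutant cells, isolate the populations separately under identical conditions, and pool about three preparations of each. Before adding SDS, I would measure each DNA concentration, c, within PicoGreen's linear range, then take volume m/c from each pool to obtain the same mass, m. After processing the mixture together and confirming core histone ratios near one, I would report log2(R_protein/R_H4), where R is light/heavy.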